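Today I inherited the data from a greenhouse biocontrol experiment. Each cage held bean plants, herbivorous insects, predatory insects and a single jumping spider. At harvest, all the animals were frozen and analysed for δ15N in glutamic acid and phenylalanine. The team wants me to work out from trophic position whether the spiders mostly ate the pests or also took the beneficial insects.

A spider eating only strict herbivores belongs at level 3, so my answer depends on absolute values. The usual conversion expects the glutamic acid minus phenylalanine spacing, D, to grow by 7.6‰ per transfer. Spiders seem to manage only about 1.9‰, and since that is attributed to their physiology, I should expect it in cages too. A pure pest eater would read 2.25, and one eating plenty of beneficials could read 3 and look harmless.

I will therefore count the spider's transfer on its own. Beans are C3 and there is no algal input, so the producer spacing is −8.4‰:

TP = 2 + (D + 8.4 − 1.89) / 7.64

With one spider per cage, assuming a single spider step is safe. The insects still get TP = 1 + (D + 8.4) / 7.64.

The 1.89 is not well established, so I will include its 1.39‰ standard deviation with my other errors before interpreting small excesses over 3. I can check it by rearing spare spiders on one known prey and comparing their D with that of their food.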